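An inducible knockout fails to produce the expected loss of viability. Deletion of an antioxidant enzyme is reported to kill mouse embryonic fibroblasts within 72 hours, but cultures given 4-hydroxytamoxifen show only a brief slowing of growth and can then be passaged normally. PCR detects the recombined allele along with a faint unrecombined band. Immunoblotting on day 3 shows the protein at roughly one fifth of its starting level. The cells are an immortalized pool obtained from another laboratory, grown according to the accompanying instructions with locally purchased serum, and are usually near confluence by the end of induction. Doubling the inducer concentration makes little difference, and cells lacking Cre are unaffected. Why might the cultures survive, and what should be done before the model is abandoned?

Assuming the enzyme is GPX4, the culture conditions are probably suppressing ferroptosis. High density is strongly protective, and serum lots vary in vitamin E and selenium. Residual protein may also sustain cells while unrecombined ones take over.

Induce again, replate at about 10% and 80% confluence, and compare local serum with the originating laboratory's lot, with and without 1 µM ferrostatin-1. Follow viability for a week. Death in sparse cultures that ferrostatin prevents would validate the model.

Also repeat the PCR and blot on passaged survivors. If the intact allele and protein rebound, escapers have taken over, so derive clones from uninduced cells and select those that delete completely. If the protein is absent, the cells are being protected. Should they survive even sparsely in the original serum, test FSP1 inhibition and request an earlier passage.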